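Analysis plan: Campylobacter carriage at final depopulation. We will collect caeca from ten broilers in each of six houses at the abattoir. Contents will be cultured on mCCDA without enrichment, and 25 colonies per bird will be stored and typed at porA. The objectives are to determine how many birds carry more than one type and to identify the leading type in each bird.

Both outcomes will come from deep amplicon sequencing of caecal contents. Colony results will decide neither, because even unanimous picks can represent a minority type and overlook abundant, culturable ones.

Each homogenate will be divided for freezing and plating. After picking, all growth, including confluent regions, will be harvested. DNA from this sweep and the bead-beaten frozen portion will be diluted, tenfold at first, for triplicate high-fidelity amplification of the porA short variable region. Blanks and a known mixture will monitor contamination and PCR bias.

We will infer exact variants of any length, excluding chimeras, those with stop codons and those totalling ten reads or fewer. Remaining rare variants will be provisional. Depth will be equalised after confirming rarefaction plateaus.

Direct proportions (pᵢ) will estimate abundance, and sweep proportions (qᵢ) will document culturability. Their Bray–Curtis dissimilarity will be calculated as 1 − Σ min(pᵢ, qᵢ). Because evidence on picking bias is narrow, we will apply no correction factor and will calculate (1 − pᵢ)^25 for each unpicked type, treating tiny values as systematic disagreement. One porA type will not be equated with one strain.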